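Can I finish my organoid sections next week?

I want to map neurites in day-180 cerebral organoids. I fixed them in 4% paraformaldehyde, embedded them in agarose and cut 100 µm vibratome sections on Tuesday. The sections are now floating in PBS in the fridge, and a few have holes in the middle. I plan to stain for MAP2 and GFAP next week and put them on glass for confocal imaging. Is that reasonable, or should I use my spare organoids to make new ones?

Your plan is fine, and you can save the spares.

Time spent floating matters when living slices have to anchor themselves to coated glass and grow processes across it. A wait of a few days can spoil that, so such cultures are best plated 1–3 hours after cutting. You fixed your organoids in paraformaldehyde. The neurites you will image are already there, and the mountant and coverslip will hold each section in place. Ordinary free-floating staining is the right procedure.

1. Keep the sections submerged at 4°C in a sealed plate. A week in clean PBS is routine, and you can add your lab's usual preservative for longer storage.
2. Wash them in fresh PBS, moving them with a soft brush or a wide pipette.
3. Block and permeabilise for one to two hours, for example in 5% normal serum with 0.3% Triton X-100.
4. Incubate with MAP2 and GFAP antibodies from different host species for one to two days at 4°C, with gentle rocking. Leave the primaries off one section as a background control.
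5. Wash thoroughly three times, then add fluorescent secondaries and a nuclear stain for several hours or overnight in the dark.
6. Wash again, ease each section flat on a slide, and wick away the excess liquid.
7. Add antifade mountant and a coverslip, using a spacer to avoid squashing the tissue.
8. Collect a trial z-stack to check that the staining reaches the middle. If both faces are bright and the interior is dim, lengthen the antibody incubations.

The holes most likely mark necrotic cores that dropped out during cutting, which is common at this age. Handle those sections carefully and map the intact rim. Debris around a hole can fluoresce nonspecifically, so compare that area with your control before counting anything there as a neurite.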